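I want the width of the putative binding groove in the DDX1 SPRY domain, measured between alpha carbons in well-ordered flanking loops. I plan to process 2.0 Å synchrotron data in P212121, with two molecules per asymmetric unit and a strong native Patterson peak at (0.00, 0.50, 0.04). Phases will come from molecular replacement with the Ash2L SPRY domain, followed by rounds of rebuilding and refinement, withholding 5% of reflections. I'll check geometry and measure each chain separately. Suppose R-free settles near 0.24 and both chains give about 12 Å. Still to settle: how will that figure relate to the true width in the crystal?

Your Patterson peak indicates two molecules related by nearly pure translation, including half a cell along b. That weakens odd 0k0 reflections whether or not b is a screw axis, so you could pick the wrong space group or origin. However, a wrong choice usually stalls refinement well above an R-free of 0.24 and leaves poor density. Even a subtle misassignment would tend to misplace whole molecules more than alter distances within them. Run molecular replacement with translational symmetry correction across the orthorhombic alternatives, and keep the weak reflections.

The Ash2L search model could also leave its own loop positions behind. At 2.0 Å, though, a well-ordered loop misplaced by an ångström or more should produce clear difference density, and rebuilding should remove that bias. An omit map over both loops will confirm it.

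As for handling, cooling typically shrinks a protein by roughly a percent or less in length, or about 0.1 Å here. Precipitant or cryoprotectant could occupy the groove, and neighbouring molecules could press on its loops, but those effects belong to the crystal structure you are measuring. They would matter if you extrapolated to solution.

Your 12 Å should therefore be a sound estimate of the true width in the crystal, within roughly 0.3 Å and with no appreciable bias. Report both chains and name the residues, remembering that similarly packed copies are not fully independent measurements and that side chains make the accessible gap narrower than the alpha carbon distance.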